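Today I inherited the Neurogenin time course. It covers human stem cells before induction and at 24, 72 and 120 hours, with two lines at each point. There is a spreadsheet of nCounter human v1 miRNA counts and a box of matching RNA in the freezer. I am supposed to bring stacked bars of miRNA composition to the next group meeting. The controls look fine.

I should first ask what belongs in these cells. I expect plenty of miR-124, which v1 can miss entirely. That gap isn't widely documented, so I'll check by qPCR, adding two anchor miRNAs that both methods measure clearly.

If the panel missed it, renormalizing won't help me. For each sample, I'll take normalized anchor counts × 2^(anchor Cq − miR-124 Cq), average over anchors and replace the reading. Then I'll rebuild all the bars from the new totals, label miR-124 as a qPCR-derived estimate, and see whether either anchor alone changes the ranking.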